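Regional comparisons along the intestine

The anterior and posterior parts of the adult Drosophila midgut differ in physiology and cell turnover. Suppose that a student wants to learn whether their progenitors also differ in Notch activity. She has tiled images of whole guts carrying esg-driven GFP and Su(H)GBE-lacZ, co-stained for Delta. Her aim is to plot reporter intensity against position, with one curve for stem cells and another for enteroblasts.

These images can supply only the enteroblast curve. Baseline Notch activity in stem cells is too weak for Su(H)GBE-lacZ, so their curve would largely trace regional background. The student should instead stain guts carrying E(spl)mβ-lacZ, which gives dim stem cells and bright enteroblasts. She should classify GFP-positive cells by Delta, then correct each cell's mean intensity by subtracting the median of equivalent reporter-free cells from that region. Because the reporter evidence is only qualitative, each region needs validation: Notch RNAi induced in adults should reduce its stem cell signal to about background.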